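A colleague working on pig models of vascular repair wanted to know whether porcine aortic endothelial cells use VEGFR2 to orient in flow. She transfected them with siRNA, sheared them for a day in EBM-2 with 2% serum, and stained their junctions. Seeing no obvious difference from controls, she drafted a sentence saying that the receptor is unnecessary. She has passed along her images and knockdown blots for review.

Images like these can arise because the cells never need the receptor, or because the perfusion medium lets them manage without it. The second happens in human umbilical vein endothelial cells (HUVECs). In EBM-2 with 2% serum, they orient and lengthen despite VEGFR2 knockdown, even though flow phosphorylates the receptor in that medium. In M199, knockdown compromises both behaviors, regardless of growth supplements. The cause is unknown, the evidence is narrow, and it has not been established in pig cells. She should check hers as follows, treating the HUVEC settings as starting values.

1. Prepare control, VEGFR2 and Tie-2 knockdowns from the same animal. HUVECs need Tie-2 in both media, making it a sensible positive control to validate here.
2. Plate 100,000 cells/cm² on fibronectin and allow 48 hours of growth. EGM-2 can be used for this stage.
3. Assign every group to both M199 and EBM-2, each containing 2% serum and the same antibiotics, and change over four hours before flow. This is the most important addition, since more repeats in EBM-2 cannot separate the two explanations.
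4. Apply 15 dyn/cm² for about 24 hours. Confirm that controls align, and look for cell loss after Tie-2 depletion in M199. If knockdown might alter shear sensitivity, try 5 and 30 dyn/cm² too.
5. Fit ellipses to the VE-cadherin borders of more than 500 cells in five or more fields per channel. Summarize each channel by its major-to-minor axis ratio, parallel fraction and perpendicular fraction.
6. Repeat with other animals and estimate the interaction, which is the knockdown effect in M199 minus that in EBM-2, with a confidence interval. Use this pilot to size the final experiment.

For now, her sentence should say only that she saw no defect in EBM-2 with 2% serum at the shear she used.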